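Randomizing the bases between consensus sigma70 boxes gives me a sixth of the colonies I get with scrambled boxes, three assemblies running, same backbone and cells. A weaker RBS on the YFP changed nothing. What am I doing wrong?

Probably nothing is wrong with your assembly. Consensus boxes make many variants very strong promoters, and my best bet is that transcription itself is costing you those clones. It may disrupt the origin or resistance marker, or the YFP RNA may be toxic. A weaker RBS only reduces translation, which would explain why it didn't help.

I'd try a low-copy backbone such as pSC101, with a strong double terminator after YFP and a different terminator upstream of the promoter. Grow at 30°C and allow an extra day for small colonies. Simply scaling up won't recover lethal variants.

The less likely cause is a poor consensus oligo pool, especially if all three assemblies used the same batch. To distinguish them, sequence a few dozen colonies from each library, plus a PCR across the promoter from the untransformed assembly. Damaged boxes, altered spacer lengths or spacer motifs enriched in the consensus colonies point to selection. Check bright and dim clones alike for the extended −10 TG, expected by chance in one in sixteen. It helps poor promoters but can dampen consensus ones, especially as TGTG. If the defects or bias are already in the assembly, or there is little assembled product, reorder the pool. Transform the old and new backbones side by side too, to see whether the sixfold gap narrows.

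If it persists, add a lac operator and build the library under LacI repression, inducing only for measurement, integrate at single copy, or try a reporter unrelated to GFP. Trust a fix only when yield and spacer composition approach the scrambled control's. Until then, treat your brightest clone as a lower bound on the true maximum.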